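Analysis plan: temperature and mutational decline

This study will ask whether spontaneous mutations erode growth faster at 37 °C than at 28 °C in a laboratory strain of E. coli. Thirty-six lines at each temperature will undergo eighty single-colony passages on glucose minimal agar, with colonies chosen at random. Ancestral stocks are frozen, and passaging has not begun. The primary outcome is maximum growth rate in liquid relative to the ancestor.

The primary analysis requires lines propagated from whole colonies. At a fixed age, each chosen colony will be lifted with its rim, vortexed in 1 mL of sterile phosphate-buffered saline until clump-free, and promptly diluted and replated. Random colony choice alone is insufficient, because repeatedly sampling centers tends to select slower, more stress-tolerant lines, while sampling edges masks decline. This bias is of unknown size here and need not cancel between temperatures. Declines will be compared per generation, counting log₂N generations per passage, where N is the viable count per colony at each temperature.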